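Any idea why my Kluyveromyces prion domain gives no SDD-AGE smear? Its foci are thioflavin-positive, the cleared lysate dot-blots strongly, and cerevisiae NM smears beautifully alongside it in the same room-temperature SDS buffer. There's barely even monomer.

My best bet is that the protein is in assemblies too large to enter the gel. A strong dot blot with neither smear nor monomer suggests it never reaches the membrane, whereas aggregates that dissolved in SDS should give plenty of monomer. Material stuck in the wells easily washes away before transfer.

- Some prion domain amyloids smear only after boiling, probably because heat breaks them into smaller polymers. To see if yours does, split a sample in SDS buffer, boil half for about 7 minutes and run it beside the unheated half. Include the wells in the transfer. Count a smear in either lane as evidence of amyloid, even if it never collapses to monomer. Boiled cerevisiae NM should collapse, confirming adequate heating. If neither lane smears, sonicate briefly, then try 2% SDS for 10 minutes at room temperature, 42, 55, 70 and 95 °C.
- Proteolysis comes next, since fragments can dot-blot well but run off or bind poorly after electrophoresis. Check a boiled sample on an ordinary western, keeping the stacking gel, where heat-resistant polymers may lodge. If you see fragments, use fresh lysate with more protease inhibitors.
- The epitope could be buried in the polymers, though the dot blot makes that less likely. Try an antibody against another region, or move the tag.

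I'd run the unheated and boiled pair on agarose first, and dot-blot an empty-vector lysate to confirm that the signal is specific. If boiling releases neither smear nor monomer, dissolve pelleted aggregates in formic acid, dry them down and rerun.

Should they never enter agarose, a cellulose acetate filter trap with SDS washes will still demonstrate detergent resistance.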